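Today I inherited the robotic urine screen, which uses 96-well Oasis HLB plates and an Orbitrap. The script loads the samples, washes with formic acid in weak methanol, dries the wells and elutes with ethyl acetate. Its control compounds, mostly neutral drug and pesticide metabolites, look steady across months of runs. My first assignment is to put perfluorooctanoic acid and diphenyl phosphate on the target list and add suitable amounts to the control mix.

Adding two exact masses is easy, but high resolution cannot detect what never leaves the plate. This combination of sorbent, wash and eluent can lose most of certain acids, including these two, and steady neutral controls would never warn me. There is little evidence to go on, so I will measure it in our format.

I will order a Bond Elut Plexa plate and run it against HLB using one urine pool. Each needs blank wells, three wells dosed before loading and three dosed after elution, with labeled analogs wherever there is background. For every target, I will calculate 100 × the first dosed set's mean area / the second's. The old targets matter too, since a polar neutral can fall from complete recovery to a small fraction on Plexa.

Extra collection plates will catch the load, wash and a final basic methanol elution, letting me distinguish early escape from failure to elute. I will change plate or solvent if losses are large. Only then will I check low-level precision and suppression against solvent standards, and make up the control mix to match the signal that remains.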